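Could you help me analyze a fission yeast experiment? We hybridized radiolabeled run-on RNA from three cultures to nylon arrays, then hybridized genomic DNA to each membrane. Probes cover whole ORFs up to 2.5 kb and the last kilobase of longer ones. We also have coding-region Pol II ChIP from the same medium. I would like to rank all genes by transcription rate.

A ranking taken straight from run-on/DNA ratios would probably put short genes too high. In budding yeast, these ratios fall with ORF length more steeply than Pol II ChIP does. ChIP has no run-on labeling step, so treat the excess decline as an artifact. Aligning your probe groups at 2.5 kb would leave that decline inside each group.

1. Divide by each membrane's DNA signal, normalize, and average the cultures.
2. Convert both assays to log2, then to z-scores over shared genes. Save the run-on log2 mean and standard deviation (SD).
3. Separately for each probe design, fit a lowess curve against ORF length for each assay, starting with a 20% span.
4. At each gene's length, take bias = run-on curve − ChIP curve.
5. Rank by corrected log2 rate = (run-on z − bias) × SD + mean.

This approach rests on one budding yeast platform and assumes ChIP's trend is real, so inspect your own fold error, 2^(bias × SD). If the curves already agree, skip the correction. Otherwise, confirm that the corrected trend follows ChIP without an extra jump.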